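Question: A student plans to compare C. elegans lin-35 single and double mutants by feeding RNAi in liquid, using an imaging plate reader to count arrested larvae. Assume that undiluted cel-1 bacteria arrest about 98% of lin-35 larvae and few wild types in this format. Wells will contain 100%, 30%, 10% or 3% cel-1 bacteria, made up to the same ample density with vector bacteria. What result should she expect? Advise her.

Model answer: Starvation might be suspected of arresting larvae in the diluted wells, but every well has the same ample food.

More important is the large first step down from a treatment that is effective only in a susceptible background. If an outcome requires some minimum effect, a population can be almost wholly affected while lying just above that minimum. Its entire transition may then fit within one dilution step.

Here that step is from 100% to 30%. She may well see nearly complete arrest of lin-35 and the doubles in the first wells and almost none in the others, which could be misread as an absence of enhancement.

On agar, lin-35 arrest can drop to about 5% with two parts cel-1 culture to one part vector, probably because knockdown slips below a threshold. This is thinly documented, and liquid feeding may differ, so the prediction needs checking. She should titrate lin-35 at 100%, 85%, 75%, 67% and 50%, extending downward only if arrest remains high. Since she seeks only an increase, she should select the strongest mixture giving roughly 5–20% arrest, and use one preparation of it for each double and both its singles.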